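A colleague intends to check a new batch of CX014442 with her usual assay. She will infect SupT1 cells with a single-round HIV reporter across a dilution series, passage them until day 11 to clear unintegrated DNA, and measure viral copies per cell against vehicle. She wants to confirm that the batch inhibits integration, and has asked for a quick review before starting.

The plan is sound. A long wait misleads in activated primary CD4+ T cells, where untreated cultures lose copies between days 3 and 7 and cultures above this compound's IC50 keep them, making inhibition look weaker. Her cells are SupT1, and in that line day 11 counts fall with increasing dose as expected. Waiting is therefore a reasonable way to reduce the contribution of unintegrated DNA. She should keep her replicates and uninfected controls, express each dose as a fraction of vehicle, and harvest on day 11.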